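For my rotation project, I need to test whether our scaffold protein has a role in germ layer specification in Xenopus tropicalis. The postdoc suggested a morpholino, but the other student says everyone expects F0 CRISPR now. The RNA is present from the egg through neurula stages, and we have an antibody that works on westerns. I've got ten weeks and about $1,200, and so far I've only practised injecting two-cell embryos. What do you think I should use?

I'd use a translation-blocking morpholino. Your RNA is maternal and germ layers are specified early, so F0 CRISPR, which leaves maternal RNA intact, could miss the function. Neither removes existing protein, so first run a western on eggs and stages 8 to 10. If the protein is already abundant in eggs, knockdown may come too late, and I'd discuss a dominant negative instead. Oocyte depletion with host transfer is too much for ten weeks.

Otherwise, check the target sequence in your colony and order the morpholino and a standard control, allowing roughly $600 to $700. Inject both blastomeres at the two-cell stage with 1 to 2 nl each, trying 5, 10 and 20 ng per embryo with fluorescent dextran. Use the lowest dose that clearly depletes the protein by stage 10, then examine tbxt, sox17 and an epidermal keratin at stages 10.5 to 11 in three clutches.

Rescue with mRNA lacking the morpholino's target site is your best answer to sceptics, so start that construct now. Match controls by stage, because simple delay can look like lost marker expression.

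CRISPR becomes the better choice if the protein mostly appears after zygotic transcription begins. It's also useful supporting evidence if the lab has Cas9, so practise one-cell injections while you wait for your order.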